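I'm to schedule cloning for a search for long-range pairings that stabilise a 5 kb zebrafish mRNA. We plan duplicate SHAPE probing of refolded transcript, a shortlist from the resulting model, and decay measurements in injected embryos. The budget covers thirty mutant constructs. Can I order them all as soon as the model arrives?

That would commit everything to candidates passing a single test. Real cases that lack the tested property would never be examined, however many replicates followed. It reminds me of demanding that substrates stick best to an inactive ubiquitin-removing enzyme: a true one can be lost, probably because free ubiquitin occupies the mutant.

My demand is pairing in the dominant refolded conformation, which is what SHAPE describes. Functional contacts can fail it, probably by being transient or needing proteins, so I could overlook the stabilising one. The evidence is sparse, but extra sampling and small parameter changes may not help.

Before ordering, I'll schedule a fold without SHAPE, with no distance cap on either run. Thirty constructs cover ten pairings, each with two singles and a compensatory double. I'll provisionally assign four to shared helices, three to SHAPE-only and three to thermodynamics-only, keeping those last even if their strands are reactive or paired locally.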